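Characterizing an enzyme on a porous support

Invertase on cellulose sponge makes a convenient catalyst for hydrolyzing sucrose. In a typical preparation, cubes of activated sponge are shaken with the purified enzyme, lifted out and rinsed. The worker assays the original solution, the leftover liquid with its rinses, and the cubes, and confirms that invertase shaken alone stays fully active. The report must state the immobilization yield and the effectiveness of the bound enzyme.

Both quantities should rest on a protein balance. A moving carrier can inactivate enzyme without retaining it, even when the enzyme tolerates shaking alone. Crediting all missing activity to the sponge can make yield look about twice as high, and effectiveness half as high, as it really is. That magnitude is known from few systems, so determine it for each preparation.

Measure total protein before loading (P₀) and in the leftover liquid plus rinses (P₁), blanking with buffer shaken with sponge. Bound protein is B = P₀ − P₁, and **yield is B/P₀**. Multiply B by the starting specific activity, in units per milligram, to obtain the activity expected on the cubes. **Effectiveness is their observed activity divided by this expected activity**, with all assays run under matching conditions.

Next, calculate the specific activity of the leftover liquid. Binding alone leaves it unchanged, so a decline beyond replicate error reveals inactivation in solution. Label any activity-based yield as apparent.

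Check for precipitate, which masquerades as bound protein. Do not apply this calculation to crude extracts, whose proteins may bind selectively.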